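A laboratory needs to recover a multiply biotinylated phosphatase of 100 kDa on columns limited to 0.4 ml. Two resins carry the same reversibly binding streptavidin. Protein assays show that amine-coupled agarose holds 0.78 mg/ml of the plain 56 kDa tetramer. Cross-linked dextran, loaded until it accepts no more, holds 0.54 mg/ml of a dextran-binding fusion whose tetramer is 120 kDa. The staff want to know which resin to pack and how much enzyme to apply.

Every target molecule retained specifically by a column sits on a ligand, so the amount bound equals the number of ligands multiplied by the average number of targets on each. Choosing the fusion for its orientation considers only the second number.

First count the ligands. A protein assay reports mass, including anchors and linkers, so divide by the mass of the whole assembly:

D in nmol/ml = 1,000 × ligand in mg/ml ÷ assembled mass in kDa.

The agarose has about 14 nmol/ml and the dextran 4.5. Their fairly similar milligram figures conceal a threefold gap. Adding more fusion cannot close it, because the beads are full, probably owing to the room the anchors occupy.

Next count targets per ligand. Of four pockets, assume s = 2 are usable, since a bulky target probably obstructs its neighbour. Only a fraction e of these work. Start with 0.5 for random coupling and 0.75 for oriented anchoring.

One nmol of a protein of M kDa weighs M ÷ 1,000 mg, which gives:

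Capacity in mg/ml = D × s × e × M ÷ 1,000.

The predictions are 1.4 mg/ml for agarose and about 0.68 for dextran. On taking their ratio, s and M cancel, so the fusion wins only if its density exceeds two thirds of the agarose's. Here it reaches one third. Running it half saturated, to let detached ligand rebind, would halve its capacity again.

Finally, multiply by the 0.4 ml bed and by 0.8 for a margin. Pack the agarose and apply about 0.45 mg, where saturated dextran would allow about 0.22 mg.

The efficiencies have a narrow experimental basis, so test the prediction. Overload one column, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input. Measure the eluate separately to establish how much is recoverable.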